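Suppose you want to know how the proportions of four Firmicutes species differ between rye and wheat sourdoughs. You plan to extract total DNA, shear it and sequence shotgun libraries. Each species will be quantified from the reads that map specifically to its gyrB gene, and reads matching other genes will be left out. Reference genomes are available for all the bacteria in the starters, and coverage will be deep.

**Question 1. When does counting only gyrB distort a profile of Firmicutes?**

It does so when the reads come from PCR with broad degenerate gyrB primers. In Firmicutes, these also amplify the closely similar paralogue parE, which supplies most of the product for several food taxa. Throwing those reads away cuts some species' counts severalfold while barely affecting others. For such amplicons, you would assign reads against both genes, sum them per species, and keep the sums unless they fit a mock community or qPCR worse than gyrB alone does.

**Question 2. Should the sourdough counts include parE?**

No. These are shotgun libraries, so there is no gyrB PCR in which the paralogue could take a share of the product. Fragments are sampled from across each genome, and coverage of a species' single gyrB gene reflects the number of its genomes in the extract. Reads from parE are simply reads from another locus, like those from thousands of other genes. Leaving them out takes nothing away from gyrB coverage. Adding them for the Firmicutes alone would roughly double those species' counts relative to any other bacteria present.

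**Question 3. How should the proportions be calculated?**

1. Trim adapters and remove low-quality reads, along with cereal and yeast reads.
2. Map the remainder to the reference genomes, so that each read can find its true locus.
3. Count the reads that map uniquely within each species' gyrB gene, using the same identity and mapping-quality thresholds throughout.
4. Divide each count by the length of that species' gyrB to obtain reads per base.
5. Divide each value by the sum of these values over all bacterial species in the sample.
6. Compare the resulting proportions across independent replicate doughs.

Go ahead with the gyrB-only estimates for the rye and wheat comparison, and leave parE out.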